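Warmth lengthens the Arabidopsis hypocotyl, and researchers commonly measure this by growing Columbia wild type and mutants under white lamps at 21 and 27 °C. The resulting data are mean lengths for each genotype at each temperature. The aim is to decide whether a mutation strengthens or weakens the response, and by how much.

Let B be the cool length and D the extra length in warmth. The percent response is 100 × D/B, and a mutant's relative response is its percentage divided by wild type's.

Brighter light seems helpful because it reduces B. However, in seedlings warmed from germination without long nights, it also suppresses D through CRY1. At 100 μmol m⁻² s⁻¹, wild type gains only about a fifth, leaving a small, unstable divisor.

Intensity, schedule and photoperiod must therefore be selected jointly to preserve D. In long days or continuous light, use about 10 for four days, or use 100 with four cool days before four at the assigned temperature. In 8-hour days, a week at 150 can yield about 200% without pre-growth.

Mutations can alter both terms, so rankings also depend on conditions. The *cry1* percentage exceeds wild type's in the masked regime but falls below it in the dim and pre-grown regimes. Support for this reversal is narrow, so pilot both genotypes across intensities. Measure at least 30 seedlings per group in three biological replicates, and report lengths beside percentages.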